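A hasty reader of a flat absorbance trace might decide that a flavoprotein makes no radical when its partner is present. Yet binding can reduce the radical's absorbance, perhaps by screening the flavin. A fit restricted to the unbound proteins' spectra then reports too little radical.

Someone modelling visual memory might equally announce that a few spots in an image attract recalled positions. If the number of spots was preset, broad or adjacent regions will have been squeezed into misplaced points. Both apparent findings come from something that the analyst refused to let vary.

**Exercise.**

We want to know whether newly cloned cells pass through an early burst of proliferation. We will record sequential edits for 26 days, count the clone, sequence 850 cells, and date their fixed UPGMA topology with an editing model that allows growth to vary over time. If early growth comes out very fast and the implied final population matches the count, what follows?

**Solution.** The branching pattern is stipulated, as the spectra and spot number were, so its faults can surface as biology. Wrongly grouped cells share few leading edits, which probably forces their ancestors toward the start and mimics a burst. Matching the count is no defence, since a flexible model can reach it through unrealistic early growth.

No burst has been established. Re-dating fixed UPGMA can more than double inferred growth, though how generally is unknown. Refit topology and times jointly, with the origin at 26 days. Linear rescaling is the cheaper fallback for overall growth, but its dates may also run early. Estimate the sampling fraction, because the counted value can introduce its own bias. Believe the burst only if it survives joint inference with both a realistic final population and plausible doubling times.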